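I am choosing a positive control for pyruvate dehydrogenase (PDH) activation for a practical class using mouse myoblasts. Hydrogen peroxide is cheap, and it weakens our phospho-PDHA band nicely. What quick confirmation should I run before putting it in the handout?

Most people would check oxygen consumption, but glutamine use can raise that even while PDH slows. Peroxide probably inhibits your enzyme, because reversible oxidation of three cysteines in its DLAT subunit can overpower dephosphorylation.

Instead, isolate mitochondria from treated and untreated myoblasts with phosphatase inhibitors, then assay PDH activity per unit protein. Avoid reductants, which could hide the inhibition. The evidence comes mainly from human cells and varies among labs, so run this comparison yourself. For the class, try dichloroacetate on unstressed cells as your activator.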